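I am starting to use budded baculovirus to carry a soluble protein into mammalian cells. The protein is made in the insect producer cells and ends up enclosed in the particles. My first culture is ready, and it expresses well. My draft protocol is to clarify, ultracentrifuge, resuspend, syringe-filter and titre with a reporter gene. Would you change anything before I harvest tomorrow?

Move the filtration ahead of the ultracentrifuge. Filtering concentrated virus can severely cut protein delivery while sparing gene delivery, so your titration could approve a useless stock.

Clarify at 4,000 × g for 10 minutes and pass the dilute supernatant through 0.45 µm PVDF. Pellet in sterile tubes at 80,000 × g for 90 minutes, then gently resuspend in 1 mL of ice-cold sterile PBS per 35 mL harvested. Aliquot aseptically with no further filtering, and culture a sample for contamination. Even early filtration may cost some cargo, so measure protein in recipient cells at 4–8 hours.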